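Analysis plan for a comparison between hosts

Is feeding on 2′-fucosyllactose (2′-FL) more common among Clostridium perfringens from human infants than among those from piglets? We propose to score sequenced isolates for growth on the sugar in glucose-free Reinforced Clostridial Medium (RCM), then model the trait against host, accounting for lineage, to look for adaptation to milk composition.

The host comparison depends on trustworthy negatives. C. perfringens strains that use little 2′-FL in RCM consume it in yeast-Casitone (YC) medium, so RCM scores could make both populations look incapable and conceal any real difference.

We will phenotype all isolates in YC, prepared as YCFA without fatty acids or its ordinary sugars. Paired cultures, with 1% 2′-FL and with none, will run for 48 h. Each batch will contain uninoculated medium and a known user, which must consume the sugar.

Thin-layer chromatography against 2′-FL, lactose and fucose will establish substrate loss. Isolates showing loss and greater growth or acid output than their paired control will count as users. The remainder will be coded "use not detected" under these conditions, with simple cleavage noted.

A GH95 fucosidase gene will not override a negative. We will inspect carriers for both a signal peptide and a fucosyllactose transporter with its binding protein, trying additional media when an intact gene has either. Those follow-ups will be reported separately, and the host model will be fitted to the YC scores.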